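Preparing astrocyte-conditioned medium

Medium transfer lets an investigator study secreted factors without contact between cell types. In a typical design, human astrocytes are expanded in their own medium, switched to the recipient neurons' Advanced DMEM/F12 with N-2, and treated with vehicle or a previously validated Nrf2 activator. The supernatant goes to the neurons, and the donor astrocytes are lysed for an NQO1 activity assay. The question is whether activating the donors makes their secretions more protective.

This comparison requires donors that actually differ in Nrf2 activity. Advanced DMEM/F12 medium can raise that activity with no neurons, cAMP or GDNF present. A Keap1-directed activator may then give about 1-fold induction, so both supernatants come from similarly activated cells. Normalising to vehicle hides the problem, and additional collections cannot correct it.

Before collecting, plate astrocytes at the intended density in maintenance medium, the planned collection medium and Neurobasal with B-27, matching the planned time in each. Apply vehicle or 10 nM CDDO-Me for about 30 hours, and measure NQO1 within the linear range. Calculate B, the vehicle activity in each medium divided by that in maintenance medium, and F, treated activity divided by vehicle activity in the same medium. High B with F near 1 suggests saturation. Confirm that Nrf2 siRNA, but not control siRNA, removes the rise.

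Replace the base before adjusting supplements, choosing one with B near 1 and preserved F that also supports the recipient neurons. Neurobasal with B-27 is the best first candidate, although evidence is sparse and concerns a version with 20 mM added KCl. Whether the raised baseline itself increases protection is untested.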